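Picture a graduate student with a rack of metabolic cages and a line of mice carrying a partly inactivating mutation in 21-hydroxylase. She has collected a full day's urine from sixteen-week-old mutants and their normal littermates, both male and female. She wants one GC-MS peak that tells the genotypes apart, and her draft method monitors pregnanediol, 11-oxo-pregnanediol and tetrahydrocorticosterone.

She has correctly reasoned that progesterone piles up in an adrenal without CYP17A1. But she has given her mice human metabolism. Mice attach more hydroxyls, characteristically at position 6, and the demonstrated marker in both sexes is a trihydroxylated tetrahydroprogesterone, probably substituted at 6, 11 and 16. Her first two targets haven't been shown to fail, but watching only their ions could hide this one. Her third helps only in females, because even wildtype males have no detectable amount.

She should begin in full scan, comparing males with males and females with females, unidentified peaks included. Work out the mass with me. The parent is 366. Methoximation of one ketone adds 29, and silylation of four hydroxyls adds 288, giving 683. Expect fragments at 652 and 562.

Next she must exclude the isomer tetrahydrocortisol by spectrum and retention index, and pick ions she actually observes. Lacking a standard, her identification stays tentative and her concentrations approximate. Support for this marker is narrow, so she should verify sex-specific cutoffs in other genotyped mice, alongside plasma progesterone.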